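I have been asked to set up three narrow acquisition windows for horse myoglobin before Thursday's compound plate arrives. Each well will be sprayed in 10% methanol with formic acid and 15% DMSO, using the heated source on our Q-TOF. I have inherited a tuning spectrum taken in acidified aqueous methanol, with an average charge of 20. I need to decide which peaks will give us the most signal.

Before anything else, I will infuse myoglobin in the exact plate solvent, at the final source settings, and record the full envelope. The old spectrum had no DMSO in it. I would have guessed that such an involatile solvent adds charge, but at 15% it can remove two or three charges, even after acid has unfolded the protein.

For a draft, 20 × 0.85–0.9 puts the centre at 17 to 18. Acid releases the heme, so I need the apoprotein mass, about 16,951.5 Da. With m/z = M/z + 1.007, my candidates are 1060.5 for 16+, 998.2 for 17+, 942.8 for 18+ and 893.2 for 19+.

From the control I will calculate the mean, Σ(zI)/ΣI, weighting each charge z by its intensity I. The final choice goes to the three neighbours with the highest total intensity. I must confirm that they contain the tallest peak and beat the trios on either side.

Not every lab sees this drop, so my measurement overrules my estimate. Afterwards I will flush and rerun DMSO-free protein to look for carryover.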